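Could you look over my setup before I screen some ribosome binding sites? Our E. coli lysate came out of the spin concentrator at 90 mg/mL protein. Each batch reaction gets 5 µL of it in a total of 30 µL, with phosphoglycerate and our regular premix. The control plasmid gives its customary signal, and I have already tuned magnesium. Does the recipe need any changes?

Your recipe can stay as it is. Batch reactions with final lysate protein far above 10–20 mg/mL can lose much of their yield unless nucleoside triphosphates are raised, often two- to threefold. What counts is the concentration in the tube, however, and yours is 90 × 5/30, or 15 mg/mL. At that level, a large nucleotide supplement is more likely to suppress expression. Go ahead with the regular premix, give every construct the same molar amount of DNA, and include replicates, your control plasmid and a blank without DNA on each plate.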